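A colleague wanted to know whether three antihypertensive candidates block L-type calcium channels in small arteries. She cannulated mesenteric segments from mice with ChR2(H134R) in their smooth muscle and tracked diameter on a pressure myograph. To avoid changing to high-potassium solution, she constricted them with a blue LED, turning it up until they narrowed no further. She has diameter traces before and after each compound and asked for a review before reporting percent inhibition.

These traces could make a good blocker look inactive. Strong light constricts such arteries almost fully with L-type channels blocked, apparently because ChR2 admits calcium itself. It also makes the cells alkaline. She should measure plateau constriction from about 0.01 to 7 mW/mm², with and without 1 µM nifedipine, and calculate 1 − blocked/control at each intensity. She should then retest her candidates on fresh segments, below the highest intensity where that fraction is at least 0.95, accepting less narrowing. Going above 0.1 mW/mm² also requires showing that intracellular pH holds steady.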